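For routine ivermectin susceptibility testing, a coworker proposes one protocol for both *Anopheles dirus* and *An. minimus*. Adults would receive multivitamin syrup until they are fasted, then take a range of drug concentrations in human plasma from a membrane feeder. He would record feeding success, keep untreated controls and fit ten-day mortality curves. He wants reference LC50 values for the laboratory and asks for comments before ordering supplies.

The essential revision is to feed fresh whole blood. Around the LC50, ivermectin in human plasma leaves more *An. dirus* alive, and fewer *An. minimus*, than the same concentration in blood. His reference values would err in opposite directions while his quality checks looked fine, since neither feeding success nor untreated survival differs much between the meals. No shared correction can repair that.

I recommend the following protocol.

1. **Shorten the syrup period.** Provide 5% multivitamin syrup with 5% sucrose for the first 48 hours of adult life, followed by 10% sucrose. His schedule raises the *An. dirus* LC50 some 70% above its sucrose-only value, with no detectable change in *An. minimus*. The responsible ingredient remains unidentified. Early syrup might help control survival, but plain sucrose is reasonable if controls already do well.

2. **Order fresh blood for every feed.** He should not freeze a batch for convenience. Over four-fifths of *An. dirus* and virtually all *An. minimus* will leave thawed blood untouched.

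3. **Add the drug in a small volume.** Make hundredfold working solutions by diluting the DMSO stock in human AB-positive plasma in amber glass. Mix 50 µL into 4.95 mL of blood. Concentrations should average within about 10% of target.

4. **Calibrate any replacement meal in each species.** If storage becomes unavoidable, try first plasma frozen at collection and combined with fresh, compatible human red cells at a hematocrit of 0.45. The meal then holds 0.55 times the plasma concentration. Because a match to blood has yet to be demonstrated, he must divide a single cohort between this mixture and fresh blood at equal final concentrations, with drug-free controls, and compare ten-day deaths in three replicates. The concentration should be near the LC50, as the plasma bias in *An. dirus* does not show at 4.5 nM.

He should change the supply order and establish both reference values in fresh whole blood.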